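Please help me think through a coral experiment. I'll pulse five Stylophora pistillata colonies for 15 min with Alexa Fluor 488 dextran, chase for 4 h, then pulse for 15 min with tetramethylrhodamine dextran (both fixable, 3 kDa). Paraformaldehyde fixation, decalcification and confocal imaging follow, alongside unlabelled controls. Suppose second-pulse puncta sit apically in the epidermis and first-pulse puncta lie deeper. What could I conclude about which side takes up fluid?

If this experiment misled despite clean unlabelled controls, the unseen step could be dye-dependent sorting, since Alexa Fluor 488 is more anionic and tetramethylrhodamine more hydrophobic. To reverse the conclusion, however, the rhodamine dextran would have to reach the basal surface, enter there and cross the cells within 15 minutes, leaving no basal puncta behind. That is far less plausible than entry from the adjacent seawater. Dye chemistry could modestly affect brightness or retention, and swapping the order would check this, but the short pulse locates entry without relying on the other dye.

The other unseen step is access. Dextran may reach the gastric cavity and the spaces beneath the epidermis slowly, so a lack of early label there would not show that those surfaces cannot take up fluid. This limits the scope of the claim without weakening the positive observation.

The supported conclusion is that the epidermis takes up fluid through its apical, seawater-facing surface, and that the internalised material most likely moves deeper over the following four hours. The pattern would not by itself establish release across the basal membrane or exclude uptake by other tissue layers.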